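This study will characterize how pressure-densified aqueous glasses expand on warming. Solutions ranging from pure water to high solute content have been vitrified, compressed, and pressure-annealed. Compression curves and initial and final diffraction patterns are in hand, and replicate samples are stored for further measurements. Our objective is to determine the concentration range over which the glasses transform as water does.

A quick comparison of end states would overstate that range, because simple relaxation can reproduce water's halo shift and exotherm. We will therefore compare glass transitions before and after expansion, annealing near 128 K for 30 minutes between calorimeter scans and avoiding crystallization. A separate, lower transition in the dense glass will support polyamorphism. We will assign relaxation only when both scans share one large transition resembling our concentrated reference, never from the rescan alone. Diffraction every 2 K must agree, showing coexistence or drift, respectively. Because published findings conflict, we will verify the boundary in our own series.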